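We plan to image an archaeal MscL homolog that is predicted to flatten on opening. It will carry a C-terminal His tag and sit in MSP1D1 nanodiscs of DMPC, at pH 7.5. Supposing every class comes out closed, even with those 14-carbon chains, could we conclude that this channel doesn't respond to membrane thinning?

That inference borrows a property from an extended material and assigns it to a tiny, enclosed piece. Edges and a fixed area can alter molecular packing, so the stimulus you intend may never arrive.

DMPC's reputation comes from bulk bilayers, but yours will be hemmed in by scaffold. You could end up calling a responsive channel insensitive. E. coli MscL also stays closed in DMPC discs, yet flattens and expands in longer, high-melting DSPC, perhaps because underfilled discs develop tension.

Bulk thickness can therefore predict the wrong conformation in a disc. Whether it does for your homolog needs testing. Assemble channel, scaffold and DSPC near 1:1:80 for 40 minutes at room temperature, well below the lipid's 55 °C transition, and remove detergent overnight at 4 °C. Before imaging, spin-label a moving helix and compare DEER distance distributions in DSPC and DOPC discs. A reproducible shift away from the closed model would justify grids, while no shift would leave your question open.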